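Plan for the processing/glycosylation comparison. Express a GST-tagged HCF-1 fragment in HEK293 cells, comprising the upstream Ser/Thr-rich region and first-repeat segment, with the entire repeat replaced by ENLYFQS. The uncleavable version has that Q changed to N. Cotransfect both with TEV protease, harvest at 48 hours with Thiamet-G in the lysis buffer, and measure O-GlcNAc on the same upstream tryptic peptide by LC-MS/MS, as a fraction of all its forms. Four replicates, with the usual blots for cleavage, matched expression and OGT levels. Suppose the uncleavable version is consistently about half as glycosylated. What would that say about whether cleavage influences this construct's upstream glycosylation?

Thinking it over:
Before crediting a twofold gap to cleavage, I need to consider whether the Q-to-N change could produce it by another route. In a native repeat that would be a serious worry, because OGT binds the repeat and uses one active site for both cutting and glycosylation, so a mutation could alter how the enzyme engages the upstream region. But I have removed the entire repeat from both constructs. They differ by one methylene in a foreign linker, with the same charge and the same serines and threonines. The new asparagine won't attract an N-glycan either, since this protein never enters the secretory pathway.

Could TEV itself be responsible? Both sets of cells express it, so its burden and any off-target cutting are shared. It might linger on the uncleavable site and obstruct OGT, but TEV binds even its preferred sequence fairly weakly, and that glutamine is a major recognition contact. Halving glycosylation would require substantial occupancy of a site I have made worse, which seems implausible.

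The measurement also looks fair. Although one protein is shorter, trypsin releases the same upstream peptide from each. Its glycoforms may ionize less efficiently than the bare peptide, which could distort the absolute occupancy and the exact ratio, but cannot create a gap between equally modified samples. Thiamet-G limits sugar loss after lysis, and my blots cover unequal substrate or OGT levels.

The released fragment might well have a different location, lifetime or accessibility to OGT and OGA over 48 hours. Those would all be consequences of being cut, though, so they are candidate mechanisms for the effect and leave my question answered.

With the blots as expected and four consistent replicates, I would be fairly confident that cleavage raises steady-state O-GlcNAc on this upstream peptide, by roughly twofold, in this engineered construct. I'll run the comparison as planned and read it that way.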